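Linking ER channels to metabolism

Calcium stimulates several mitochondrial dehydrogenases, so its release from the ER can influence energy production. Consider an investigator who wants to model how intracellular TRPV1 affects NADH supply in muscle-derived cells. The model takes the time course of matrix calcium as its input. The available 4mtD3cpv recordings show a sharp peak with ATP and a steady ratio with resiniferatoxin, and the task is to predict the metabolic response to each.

The input must be remeasured before modeling. Slow leakage can produce a matrix elevation that 4mtD3cpv misses even when ATP transients are obvious, and the model would then falsely predict no stimulation. Use the more sensitive mito-R-GECO1, titrating resiniferatoxin toward the roughly 10 µM that ER channels may require. Record ΔF/F₀ from the moment of addition, remembering that it is a relative measure. Treat early and late exposure separately, because the initial gain can give way to a loss by 30 minutes. This behavior is sparsely documented, so confirm it with vehicle and pH controls.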